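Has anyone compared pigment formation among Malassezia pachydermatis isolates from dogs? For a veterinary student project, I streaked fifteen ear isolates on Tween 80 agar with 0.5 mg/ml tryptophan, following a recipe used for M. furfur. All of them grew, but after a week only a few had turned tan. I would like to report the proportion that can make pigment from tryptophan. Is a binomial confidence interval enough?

An interval covers sampling error, but your count may be too low to begin with. In M. furfur, capable strains can stay pale on that agar at that dose. Their pigmentation depends on having separate carbon and on inorganic sulfur, as well as on the nitrogen source. This may not carry over to your species, so check it directly.

Streak all fifteen on mDixon made without peptone, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. On days 4 and 8, compare colonies and nearby agar with the tryptophan-free controls and uninoculated plates.

Move anything still pale to a second base for about ten days. Per litre, use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar, with the same tryptophan doses and no ammonium. Make sure the isolates grow well on it.

Count tryptophan-dependent browning on any base as positive, and then calculate your interval. Describe the remainder as unpigmented under the conditions tested, since they may still make indoles.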